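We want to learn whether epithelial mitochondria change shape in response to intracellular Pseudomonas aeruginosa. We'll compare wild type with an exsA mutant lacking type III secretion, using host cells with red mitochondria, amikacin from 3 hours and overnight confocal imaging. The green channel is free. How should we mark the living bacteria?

Whatever you choose will be at work in the bacteria while they act on the host. Markers can shift the activity of whatever carries them, without any obvious sickness. Some calcium indicators, strongly expressed, make mouse hippocampal neurons so excitable that seizures follow.

Here the shift runs the other way. The customary marker, arabinose-induced GFP, can reduce effector secretion and cytoplasmic spread, for reasons still unclear. Used in both strains, it would make wild type more like your vacuole-bound mutant, and you might dismiss a real mitochondrial response.

Instead, drive wild type's GFP from a type III secretion promoter, with no inducer. The mutant can't activate that promoter, so it alone should carry inducible GFP and receive 1% arabinose at 3.5 hours. Include uninfected wells with and without the sugar, since you are measuring the host. Wild-type bacteria with secretion switched off will stay dark, so don't assume that a cell without green is uninfected, and restrict your conclusions to reporter-positive bacteria.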